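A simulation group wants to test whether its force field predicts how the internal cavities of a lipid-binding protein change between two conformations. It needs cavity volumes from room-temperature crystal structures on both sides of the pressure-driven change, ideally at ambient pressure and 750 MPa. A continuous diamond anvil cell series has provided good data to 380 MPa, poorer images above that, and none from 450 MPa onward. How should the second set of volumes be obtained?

Cavity volumes require coordinates of the second conformer. Extrapolating the early data only describes compression of the first.

Those coordinates require Bragg reflections, which arise when many unit cells scatter in phase. Pressure favors the state of lower volume, approximately as ΔG(P) = ΔG(0) + PΔV. Where ΔG approaches zero, both conformers become populated. If they appear haphazardly, contacts mismatch and reflections vanish, even though the protein remains folded.

If cooperative switching is slow, the lattice needs time while it is still ordered. Waiting at the target supplies that time after the damage. This argues for an earlier pause, although the mechanism is only proposed and the settings rest on sparse experience.

Start with P(hold) ≈ ⅔ × P(failure), here 300 MPa, and confirm that volume still declines linearly there. Keep a fresh, medium-stabilized crystal at that pressure for 12–16 hours, tolerating weaker spots. Verify the pressure, ascend by perhaps 50 MPa every 5–10 minutes, and collect at 750 MPa after pressure and cell stabilize.

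Surviving diffraction and a break in the volume curve are the test. Then measure cavities against an ambient structure in identical medium.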